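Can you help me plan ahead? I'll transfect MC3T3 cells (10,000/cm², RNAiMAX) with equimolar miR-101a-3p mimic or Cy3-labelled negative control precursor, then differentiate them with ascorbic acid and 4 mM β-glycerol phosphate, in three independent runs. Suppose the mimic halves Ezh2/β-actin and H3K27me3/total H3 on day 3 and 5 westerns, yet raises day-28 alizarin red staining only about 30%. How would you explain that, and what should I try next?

Let's follow the mimic from the dish to the stain. Some stays in endosomes, and the rest loads into Argonaute and represses Ezh2, along with other targets. H3K27me3 then falls as histones are replaced, diluted or demethylated. Our westerns show that this worked, although half the mark remains.

Could unequal toxicity between the mimic and Cy3 control fool us? Both get the same lipid and RNA dose, and our ratios to actin and H3 correct for cell number. We would need a lasting difference in cell density to shift mineral by 30%. That is unlikely, since cultures seeded this way reach confluence within days and small early losses get filled in.

Next, the mimic is diluted by division and degraded, probably fading over roughly one to two weeks. Ezh2 returns and can restore the mark. Meanwhile, our cells must lay down collagen, release phosphate and mineralise that matrix, mostly after the mimic has faded. Finally, alizarin reports accumulated calcium, so by day 28 the controls may have partly caught up. Nothing along this route converts a halving of Ezh2 into a doubling of mineral.

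We would therefore read 30% as a plausible, modest benefit from brief, partial Ezh2 suppression. Next, let's blot on days 7, 10 and 14 to find the rebound, and quantify extracted alizarin on days 14, 21 and 28. We can then compare one transfection with repeat dosing or sustained expression, and add Ezh2 siRNA or an inhibitor such as GSK126 to see whether targeting Ezh2 alone reproduces the gain.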